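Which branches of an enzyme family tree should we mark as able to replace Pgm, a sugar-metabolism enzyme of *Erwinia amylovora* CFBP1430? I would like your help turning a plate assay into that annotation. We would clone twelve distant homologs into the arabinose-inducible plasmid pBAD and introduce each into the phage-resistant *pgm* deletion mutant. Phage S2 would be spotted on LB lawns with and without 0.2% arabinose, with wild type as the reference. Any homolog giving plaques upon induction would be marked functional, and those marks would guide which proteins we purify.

The usual approach credits a cloned gene with whatever changes upon induction. Here that could mark the whole tree functional, because 0.2% arabinose on LB restores S2 infection of this mutant with no *pgm* present, by an unknown mechanism. Even an inactive homolog would pass. Wild type cannot expose the error, since it is sensitive on both plates.

What matters most is measuring each homolog against the mutant carrying empty pBAD on the same arabinose plates.

1. Prepare lawns of that empty-vector mutant, each homolog strain, the mutant carrying its own *pgm* on pBAD, and wild type.
2. Plate each with and without arabinose, using one sugar stock, one dose and one batch of LB. Keep this control on plates, since a different assay can miss the effect. Arabinose does not restore this mutant's secretion of the polysaccharide amylovoran in liquid MM2 medium, for example.
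3. Spot tenfold S2 dilutions on replicate lawns. Calculate titer as plaques divided by the product of the volume spotted in milliliters and the dilution, such as 0.00001.
4. Divide each induced homolog's titer by the induced empty-vector titer. Credit the homolog only with a reproducible gain. Rescue without arabinose also counts, provided the uninduced empty vector gives none.
5. Leave homologs with neither result unclassified. The sugar's rescue can hide a working enzyme, particularly if the strain's own *pgm* shows no gain either.
6. For those homologs, the first thing to try is expression from the native *pgm* promoter or with a non-sugar inducer.

You can also score the existing constructs with phage S6 or Y2. Arabinose alone does not restore infection of this mutant by either on LB, so the ordinary induced versus uninduced comparison is sound with them.

Mark branches and choose proteins for purification only where the homolog provides rescue beyond what arabinose supplies.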